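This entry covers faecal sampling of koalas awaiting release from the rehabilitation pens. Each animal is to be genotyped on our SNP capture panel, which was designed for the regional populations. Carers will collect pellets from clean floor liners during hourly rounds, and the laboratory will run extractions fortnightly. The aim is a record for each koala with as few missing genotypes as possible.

1. Bring the buffer to the pens. Prepare 5 mL tubes with 800 µL of PowerFecal Pro CD1 each. Washing before freezing leaves only about one locus in six uncalled, while shaving a pellet frozen untreated leaves about four in six.
2. Add one intact pellet within two hours of defecation. The benefit is established for fresh pellets that have not touched soil.
3. Invert 10 times and take the pellet out. Always do both, because their separate contributions are unknown. A pellet frozen unshaken in buffer loses about half its loci.
4. Put the wash at −20°C immediately, and extract within a month. This liquid is now the sample.
5. Feed it into the kit's first step. Heat for one hour at 65°C and vortex at maximum speed for seven minutes to complete lysis. Finish the kit, elute in 100 µL and concentrate to 50 µL.
6. Score the proportion of loci uncalled, because DNA concentration includes gut microbes and diet. Check accuracy separately against tissue or a second pellet, and accept well-called records that agree.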